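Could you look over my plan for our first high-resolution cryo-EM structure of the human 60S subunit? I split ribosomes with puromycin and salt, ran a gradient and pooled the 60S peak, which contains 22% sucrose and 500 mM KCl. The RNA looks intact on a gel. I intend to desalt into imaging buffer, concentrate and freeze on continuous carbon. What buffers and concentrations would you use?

Skip the desalting column. Removing sucrose improves contrast, but free subunits can then clump or become disordered at their edges, even on carbon. Keep some through both concentration and freezing.

1. Add five volumes of diluent to reach 12% sucrose and 100 mM KCl. Each diluent concentration is (6 × target − pool)/5, so yours needs 10% sucrose and 20 mM KCl. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Ultrafilter to about 2 µM without further washes.
3. Just before freezing, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. This leaves 1.2% sucrose.
4. Apply 4 µL to glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.

The optimum is unsettled, so screen either side of 1.2% for clumping and contrast. Inspect the periphery even if the core reaches 2 Å. If outer rRNA is missing, try more sucrose before calling it flexible.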